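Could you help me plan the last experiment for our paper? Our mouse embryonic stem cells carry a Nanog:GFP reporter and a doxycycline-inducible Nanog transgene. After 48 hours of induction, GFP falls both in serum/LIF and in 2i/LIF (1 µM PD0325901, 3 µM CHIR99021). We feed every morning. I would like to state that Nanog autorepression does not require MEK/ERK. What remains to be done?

You still need a condition that keeps ERK off. With CHIR99021 present, phosphorylated ERK (pERK) returns from about 8 hours after feeding, even without doxycycline.

Adapt cells for two passages to serum/LIF with 1 µM PD0325901 alone, then repeat the assay with matched uninduced wells and confirm transgene induction. Expect pERK to stay suppressed and autorepression to disappear, which would indicate dependence. Reports differ between labs, so blot pERK and total ERK in both inhibitor media across the 48 hours, especially just before feeds. Claim independence only if repression survives continuous suppression.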